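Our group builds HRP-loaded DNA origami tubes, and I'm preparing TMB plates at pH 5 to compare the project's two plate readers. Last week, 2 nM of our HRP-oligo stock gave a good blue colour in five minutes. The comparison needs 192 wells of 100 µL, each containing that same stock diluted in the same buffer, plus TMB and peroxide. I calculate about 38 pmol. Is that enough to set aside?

Yes, with a little extra for pipetting. Carrying a concentration over becomes risky when HRP is enclosed in origami and dosed by DNA absorbance, because empty structures get counted and enclosure may change activity. Acidic assays with open tubes can run fivefold slower or worse, while well-loaded closed cages can run nearly tenfold faster with ABTS near neutral pH. That evidence is mixed, so such constructs need their own rate check against free conjugate.

Your wells contain the free conjugate itself, from the stock and in the buffer that already worked. Last week's concentration therefore applies directly.

The amount is 2 nM × 100 µL × 192 / 1000 = 38.4 pmol. Setting aside 46 pmol gives about 20% spare for the reservoir and tips. Make one enzyme dilution for both plates, keep TMB, peroxide and temperature as before, and include blanks without enzyme. Read each plate five minutes after starting its reaction, so that timing does not look like a difference between instruments.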